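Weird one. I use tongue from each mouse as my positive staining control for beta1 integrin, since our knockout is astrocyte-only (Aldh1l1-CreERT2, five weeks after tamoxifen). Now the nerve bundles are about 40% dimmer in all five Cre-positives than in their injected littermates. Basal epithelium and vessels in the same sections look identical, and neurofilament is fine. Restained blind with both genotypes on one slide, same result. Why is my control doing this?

Your control is probably reporting real deletion in Schwann cells. Aldh1l1-CreERT2 isn't astrocyte-only: tongue Schwann cells can express Aldh1l1, and the driver can lower a floxed protein in those nerves. Schwann cells carry plenty of beta1 integrin, so dimmer bundles are what I'd expect. Blind replication with unchanged epithelium and vessels largely excludes staining artifacts, and a partial drop fits mosaic deletion or remaining signal from axons and perineurium. The 40% therefore doesn't tell you how many cells recombined.

Less likely, the Schwann cells have changed secondarily to deletion elsewhere, such as in satellite glia, or Cre activation itself has affected them. Normal neurofilament doesn't exclude either.

- Costain spare sections for beta1 with S100 and SOX10, and use confocal imaging to measure Schwann cells separately from perineurium, with one average per mouse. Negative cells beside normal ones would favor mosaic deletion.
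- Run recombined-allele PCR on lingual and sciatic nerve, since activity may differ between nerves, with brain and Cre-negative nerve as controls. A band confirms peripheral recombination, though not the cell type.
- For cell identity, examine tongue, nerve and sensory ganglia from a tamoxifen-treated reporter cross. If nerves show no recombination, check Cre-only mice and look for Schwann cell loss.

Drop the nerves as a positive control and use tongue epithelium and vessels. Start saving nerves and ganglia from every mouse, too, because beta1 matters for Schwann cell interactions with axons, and any sensory or motor phenotype could have a peripheral contribution. If deletion is confirmed, local astrocyte-targeted AAV-Cre can separate the two.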